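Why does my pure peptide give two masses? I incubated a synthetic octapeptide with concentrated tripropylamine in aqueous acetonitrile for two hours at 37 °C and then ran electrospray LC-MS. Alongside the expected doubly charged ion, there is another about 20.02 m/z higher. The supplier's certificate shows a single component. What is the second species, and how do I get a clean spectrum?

Best answer: Most people would reorder the peptide or open fresh amine, but even new or distilled tripropylamine can contain propionaldehyde. It condenses with N-termini, adding 40.031 Da, which matches your spacing at charge two. Trimethylamine and triethylamine similarly give +12 and +26 Da.

Stir n-propylamine into the base solution at 7–9 mol% of the tripropylamine, wait 20 minutes at room temperature while it traps the aldehyde, then add peptide. This remedy has had little testing, so check that the peak appears with untreated base but not with treated base or without base.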